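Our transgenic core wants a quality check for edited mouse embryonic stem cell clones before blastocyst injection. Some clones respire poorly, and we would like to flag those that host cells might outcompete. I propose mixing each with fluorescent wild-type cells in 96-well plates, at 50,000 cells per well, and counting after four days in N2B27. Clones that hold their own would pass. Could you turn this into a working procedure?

Cut the inoculum to about 6,400 cells per well, half of each type. That gives roughly 20,000/cm², whereas your proposal is nearly eight times denser and could pass defective clones. Their removal relies on L-proline from the medium switching off a protective starvation response. Overfilled wells probably consume that proline, letting unfit cells persist.

Because laboratories report mixed findings on density, calibrate with a known mitochondrial loser at 3,200, 6,400, 12,800 and 50,000 total cells per well. Include unmixed wells at identical totals. Exchange a constant volume of medium daily, keeping its proline near 0.2 mM.

Count replicate plates on the third and fourth days, and express each count as a multiple of the number seeded. The elimination score is one minus the ratio of the clone's mixed multiple to its unmixed multiple. Standardise on the inoculum where your control scores highest yet grows well alone, and confirm that withdrawing proline rescues it.

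Put that control on every plate, and pass no clones if it escapes. Check scores against actual chimera contribution before treating them as predictive.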